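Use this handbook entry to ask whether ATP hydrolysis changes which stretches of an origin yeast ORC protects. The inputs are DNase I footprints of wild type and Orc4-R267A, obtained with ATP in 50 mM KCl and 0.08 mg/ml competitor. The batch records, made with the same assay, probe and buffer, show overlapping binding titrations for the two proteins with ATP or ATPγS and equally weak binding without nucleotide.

A hasty comparison could mistake low occupancy for an effect of hydrolysis, since R267A loses ATP-stimulated binding in stringent gel shifts. The matching titrations exclude that problem here, so use the mutant as usual.

1. Compare equal protein concentrations, because these give equal occupancy.
2. Normalise each lane to bands outside the footprint to correct for loading.
3. Calculate protection as 1 − (intensity with ORC/intensity without ORC), so that positions are comparable.
4. Report reproducible differences as candidate effects of hydrolysis, since unequal binding does not explain them.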